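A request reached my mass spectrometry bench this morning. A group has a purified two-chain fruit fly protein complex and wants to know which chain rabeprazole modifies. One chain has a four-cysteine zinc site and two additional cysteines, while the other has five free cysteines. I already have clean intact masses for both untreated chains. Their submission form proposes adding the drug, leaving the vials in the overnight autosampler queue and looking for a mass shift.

An overnight wait could put the shift on the wrong chain or erase it. The drug forms a disulfide that free thiols can exchange, whatever instrument reads the result, and a morning quench would be too late. I need N-ethylmaleimide (NEM) there throughout a short reaction. It should cover the seven free cysteines while leaving the zinc ligands mostly available to the drug.

1. I will exchange the complex into 50 mM Tris, 150 mM NaCl, pH 7.5, at 0.2 mg/mL, excluding reductants and chelators.
2. I will check protection without drug, exposing aliquots to 0, 1, 10 and 50 mM NEM for 10 minutes at room temperature. Mass gain divided by 125 Da counts the caps, so I want about two on the zinc chain and five on its partner. Six on the zinc chain would suggest a lost site.
3. I will pretreat a fresh aliquot at the lowest concentration that caps the free cysteines. A roughly 100-fold molar excess for 15 minutes mostly spares zinc sites, whereas 500- to 1,000-fold destroys some, so I may need to go below 1 mM. If this site alkylates as readily as the free thiols, pretreatment is unsuitable.
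4. Keeping the NEM in, I will add drug, starting at 2 µM, and sample at 2.5 and 10 minutes.
5. I will desalt and inject each sample immediately, with no reduction, and look for an extra drug mass on each capped chain.
6. I will confirm that this extra mass is absent with the non-activatable thioether analogue and disappears on reduction.

The case for NEM rests on limited gel evidence, so I will run the drug reaction without it too and see what changes. My report will identify the modified chain but will not quote occupancy, since capping may have removed some reactive sites.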